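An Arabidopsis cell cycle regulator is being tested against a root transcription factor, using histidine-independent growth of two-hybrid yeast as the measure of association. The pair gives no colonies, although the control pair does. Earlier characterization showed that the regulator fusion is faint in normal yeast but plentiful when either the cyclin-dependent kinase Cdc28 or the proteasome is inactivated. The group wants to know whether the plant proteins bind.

Colony formation depends on reporter output, which depends on the amount of bait–prey complex. When prey is scarce, that amount scales roughly with prey concentration. Tenfold faster clearance thus means about tenfold less complex at unchanged affinity, which can leave a plate empty.

Here, clearance needs both Cdc28 and the proteasome. Shutting down Cdc28 would save the prey but halt division, erasing the readout. It follows that you should restrain the proteasome first, which can be done while standard yeast still forms colonies.

Supplement molten agar at about 55°C to 75 µM MG-132, 0.5% DMSO and 0.003% SDS, the last enabling drug entry. Treat both histidine-free and growth-control media, and pour counterparts without MG-132. Plate tenfold dilutions of the pair and controls, then read them on day three at 30°C. Binding is indicated by an advantage over the negative control that appears only under selection.

This formulation is not established for plant fusions, so use an immunoblot to see whether the regulator builds up. Follow a positive with a purified-protein pull-down, because the inhibitor spares many other proteins too.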